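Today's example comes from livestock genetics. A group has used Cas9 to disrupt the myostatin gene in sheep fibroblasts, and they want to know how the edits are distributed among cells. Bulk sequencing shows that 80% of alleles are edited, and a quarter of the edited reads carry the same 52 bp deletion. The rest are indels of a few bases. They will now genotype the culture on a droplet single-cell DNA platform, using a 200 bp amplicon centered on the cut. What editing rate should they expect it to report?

Most of you will say 80%, since both primer sites survive. I would plan for 60%. Droplet assays can substantially undercount deletions longer than about 40 bp in short amplicons, even with the primer sites intact. The likely reason is that the shortened product is poorly recovered, so the allele fails the read filters in each cell.

Do the subtraction first. Our 200 bp amplicon becomes 148 bp, and anything below roughly 170 bp is suspect. Then multiply the bulk edited fraction by the share of edits that are small: 0.80 × 0.75 = 0.60. That is what the instrument would report if it scored every long deletion as unedited. The cells themselves are still just as edited.

This is only a planning figure, because the evidence is thin and the cause is unsettled. So run a little of one culture through both assays and overlay the indel-length histograms. If the 52 bp peak holds its share, drop the discount. Until you have seen that, size the experiment on the small indels alone.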